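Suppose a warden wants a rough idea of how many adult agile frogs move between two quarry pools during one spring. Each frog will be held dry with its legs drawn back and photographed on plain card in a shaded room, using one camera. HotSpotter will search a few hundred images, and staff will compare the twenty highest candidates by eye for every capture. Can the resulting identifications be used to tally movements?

Each identification arises in two stages: the software orders the stored photographs, and a person searches the first k of them. The ranking therefore loses a recapture only when its partner lies beyond position k.

Take N verified recaptures, each with one true partner in a database of realistic size, and let M(k) be the number whose partner ranks worse than k. The percentage lost is then:

False rejection rate at k = 100 × M(k) / N.

At k = 1, even second place counts as failure. Dry-held agile frogs then lose roughly 5–20% of true matches, whereas frogs held underwater lose almost none. A survey relying on the first suggestion has good reason to submerge them.

Here, however, k = 20. With careful, shaded dry photography, about 95% of true matches already fall within the first ten. Since M(20) cannot exceed M(10), the warden's staff will see at least that share, which is ample for a rough tally.

Keep the dry photographs, and count a movement whenever a confirmed individual appears at the other pool.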